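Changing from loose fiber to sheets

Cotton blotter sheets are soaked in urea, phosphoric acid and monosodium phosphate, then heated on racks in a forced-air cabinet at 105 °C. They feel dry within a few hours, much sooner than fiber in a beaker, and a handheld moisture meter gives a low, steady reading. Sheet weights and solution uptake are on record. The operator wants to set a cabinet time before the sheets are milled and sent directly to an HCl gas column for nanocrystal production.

A time based on the moisture reading would pass sheets that still hold most of their urea. Unwashed material in that state goes black almost immediately in HCl gas at room temperature, however white it was, and cannot be washed back to a usable product. Fast drying does not show that the much slower decomposition of urea has finished.

Set the time by weighing instead.

1. Check that uptake gives anhydroglucose units, phosphoric acid, monosodium phosphate and urea near a 1:0.5:0.5:4.7 molar ratio. Add the dry sheet mass to the absorbed reagent masses, omitting water of hydration. Call this total S and the absorbed urea U.

2. Run the cabinet at 105 °C with its exhaust open, provisionally for 72 hours.

3. Weigh marked sheets from several racks and chart mass/S. Continue through both the linear decline and the slower loss of labile products that follows. Finish when all the curves have almost flattened, slightly above 1 − U/S, or about one half. Two to three days is a guide drawn from one formulation, and sheets may differ, so let the chart decide.

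4. Accept a light brown surface, but do not hold finished sheets in the heat. Escaping ammonia leaves them more acidic and darker.

5. Mill the sheets and allow about 6% moisture uptake from the room. Expose a small sample before filling the column, as no safe residue limit is known. If it turns black, discard it and reheat the remaining stock.

6. Apply about 1.1 bar HCl for four hours, allowing for retention of 0.17–0.30 g per gram of cellulose. The shade should deepen only a little.

7. Purge the column, slurry the product and adjust to pH 6.5. Exchange ammonium with 1 M HCl if titration is planned. Rinse until conductivity is below 50 µS/cm, then disperse in a microfluidizer.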